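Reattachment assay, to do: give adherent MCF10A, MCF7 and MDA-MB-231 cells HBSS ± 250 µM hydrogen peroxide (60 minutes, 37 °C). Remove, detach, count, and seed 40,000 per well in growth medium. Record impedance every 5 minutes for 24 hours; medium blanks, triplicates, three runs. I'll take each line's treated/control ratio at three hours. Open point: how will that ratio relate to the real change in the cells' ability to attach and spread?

Let's imagine we get a misleading ratio despite clean blanks and well-behaved controls, and work back to where it could have come from.

The step those controls cannot see is removal of the treatment. If peroxide made the weakest cells let go, we would aspirate them, count out 40,000 of the hardier ones and underestimate the effect. How much loss would that take? If the true ratio were 0.5 and we discarded a tenth of the cells, all unable to attach, we would read about 0.56. To erase the effect, we would need to lose half. An hour at 250 µM can cause retraction and blebbing, but wholesale detachment is unlikely, particularly in HBSS containing calcium and magnesium. We already count each harvest, so comparing treated and control yields will reveal any large loss.

Next, we could be seeding dying cells and interpreting their silence as poor adhesion. To explain a halved signal, about half would have to be dead or failing by three hours. Death after this sort of exposure generally develops later, and residual peroxide is removed with the buffer and quenched in growth medium. Dye exclusion during counting and the remainder of the trace will help us distinguish a delay from lasting injury.

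Finally, impedance also reflects junctions and cell number, which differ among these lines. At three hours, however, we have little division and few mature junctions, so attachment and spreading dominate. Dividing by each line's own control removes most of the difference in signal per cell.

We should therefore expect the blank-subtracted ratio to track the real change reasonably well, most likely falling below one. A value of 0.6 means roughly 40% less combined attachment and spreading at three hours. It won't tell us whether fewer cells attached or each spread less, but it is a sound measure of the two together, and we can run the assay as planned.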